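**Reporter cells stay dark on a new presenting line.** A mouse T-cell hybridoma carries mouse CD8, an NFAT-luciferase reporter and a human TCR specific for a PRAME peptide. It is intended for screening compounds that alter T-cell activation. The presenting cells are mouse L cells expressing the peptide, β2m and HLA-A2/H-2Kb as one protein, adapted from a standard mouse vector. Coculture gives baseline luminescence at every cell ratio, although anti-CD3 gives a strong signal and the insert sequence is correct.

**Likely cause:** Look on the plasmid map for mouse β2m together with Y84A or a disulfide trap linking Y84C to the peptide linker. Although routine in other single-chain trimers, these pairings can leave the A2/Kb chimera wholly unable to stimulate a functional TCR. Attaching a peptide does not ensure that it is presented properly, so adding more cells may achieve nothing.

**Confirm:** Anti-CD3 bypasses antigen recognition. Test the reporter on peptide-loaded cells carrying free-standing A2/Kb heavy chain, after IFN-γ treatment if they display little HLA. A response points to the fusion protein. No response means that the receptor needs attention first.

**Remedy:** Reassemble the insert as follows, making a parallel version with an unrelated peptide.

1. Put the epitope immediately after the human β2m signal peptide.
2. Connect it to mature human β2m through 15 glycine and serine residues, omitting any cysteine.
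3. Connect that to membrane-anchored A2/Kb through another 20 glycine and serine residues.
4. Leave the native tyrosine at mature position 84, and install H74L.

**Verify:** Look for human β2m on the cell surface, remembering that staining establishes only expression. Compare the two versions in the reporter assay, then confirm by killing and cytokine release with primary T cells bearing the TCR. Keep an undiluted supernatant sample in the assay, as there may be little to detect. Use a barely binding receptor to reveal responses driven by excess antigen, and repeat that control whenever the presenting line changes. If the construct later goes into a tumor model, check growth against the parent line in A2/Kb transgenic mice, where human β2m need not prevent engraftment.

**If the signal remains flat:** Vary the source of β2m separately from the groove substitutions, and let specific activation decide. It is not known which part of the remedy is essential, and H74L may be unnecessary. The supporting evidence is slim and comes from tumor lines, so validate every new peptide and host. No version reports on natural antigen processing.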